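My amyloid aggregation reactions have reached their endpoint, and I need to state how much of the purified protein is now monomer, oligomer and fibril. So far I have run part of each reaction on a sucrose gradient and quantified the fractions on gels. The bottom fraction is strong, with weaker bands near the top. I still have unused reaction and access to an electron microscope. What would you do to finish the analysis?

The customary reading assigns the bottom fraction to fibrils, but dense oligomers can travel just as far, and micrographs cannot divide the mass between them. Such oligomers can stay suspended during a brief spin in buffer, so remove the fibrils that way first.

Resuspend without sonication and centrifuge a known volume, free of sucrose, at 100,000g for 30 minutes. Divide the supernatant concentration by the unspun concentration to obtain s. Put the supernatant straight onto a 10–50% sucrose step gradient for 4 hours at 113,000g, beside monomer, fibril and unspun controls. Quantify all fractions, correct for volume and check recovery. Let m be the proportion of recovered protein lying where the monomer control runs.

The fibril share is 1 − s, the monomer share is s × m, and the oligomer share is s × (1 − m).

The overlap is known chiefly from one synuclein variant, so validate the spin for your protein. It should clear control fibrils, give a fibrillar pellet under the microscope, and leave no fibrils at the bottom of the supernatant gradient.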